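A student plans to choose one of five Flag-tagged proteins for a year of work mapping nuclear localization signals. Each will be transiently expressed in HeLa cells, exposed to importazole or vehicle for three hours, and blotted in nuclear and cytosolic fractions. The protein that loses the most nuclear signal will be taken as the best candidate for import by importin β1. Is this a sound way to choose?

Choose by comparing each protein's nuclear loss with its own cytosolic loss. In transiently transfected human cells, this treatment can weaken both bands, even while import is impaired. The cause of the cytosolic decline is unknown, but ranking by nuclear loss alone could commit the year to a protein that merely became scarcer.

Run a non-nuclear Flag-tagged protein in parallel to reveal nuclear background and any general decline. Results differ between labs, and this control may not track the candidates, so blot whole lysates of all six against a total-protein stain. Count viable cells too. If totals or viability fall sharply, first try less drug or a shorter exposure.

In three independent experiments, measure nuclear tag relative to lamin A (N) and cytosolic tag relative to GAPDH (C). Calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle), which cancels a uniform decline. If a candidate's total rises or departs from the control's, normalize to its own total and confirm by imaging. Where totals fall together, shortlist only candidates with nuclear signal well above background, R reproducibly below one, and no similar nuclear loss in the control.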